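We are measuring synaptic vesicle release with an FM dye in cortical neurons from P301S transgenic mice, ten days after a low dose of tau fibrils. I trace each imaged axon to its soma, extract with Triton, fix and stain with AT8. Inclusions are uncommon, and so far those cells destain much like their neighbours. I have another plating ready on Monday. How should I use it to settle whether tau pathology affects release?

Leave part of Monday's plating unseeded, because you need to know whether those neighbours release normally. Triton extraction can remove seed-induced AT8 staining from many cells that lack inclusions. Similar destaining could therefore mean that both groups are impaired, or that neither is.

Use a few seeded and unseeded coverslips as a pilot. Put them straight into 4% paraformaldehyde, permeabilise only after fixation, and stain for AT8 and a neuronal marker. This check matters because the evidence is slim and other labs' experience is mixed.

If the seeded coverslips stand out, process your recorded ones that way, reserving extraction for sisters. Try cutoffs at the unseeded 95th to 99th percentiles, and vary them, as they are unvalidated. Working blind, separate cells with inclusions, cells with early diffuse or punctate pathology, and cells at baseline throughout, including the imaged axon.

If AT8 is strong even without seeds, forgo the early category and identify inclusions with MC1, pFTAA or your present extraction.

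In both cases, compare classes within coverslips and compare negative neighbours with unseeded P301S neurons. Run wild-type cultures with and without fibrils alongside.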